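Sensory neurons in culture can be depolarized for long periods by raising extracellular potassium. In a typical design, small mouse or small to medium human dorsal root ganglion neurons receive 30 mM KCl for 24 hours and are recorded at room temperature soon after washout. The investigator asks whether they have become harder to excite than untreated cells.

Most investigators first increase a current step until one spike appears. That threshold usually changes little, even though treated neurons require larger ramps and fire less to strong steps.

Deliver both waveforms for 1 s from −60 mV, using 10 pA increments up to 1 nA in mouse, or 100 pA up to 10 nA in human. Report the fraction firing only to steps, and compare ramp rheobase with these cells at the ceiling, then excluded. Continue steps to four times rheobase, and base the conclusion on ramp responses and spike counts together.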